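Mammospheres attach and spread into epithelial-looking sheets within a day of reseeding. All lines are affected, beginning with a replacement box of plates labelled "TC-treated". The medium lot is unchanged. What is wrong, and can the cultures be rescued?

The replacement plates are the wrong type. TC-treated plastic is made to promote attachment, whereas mammospheres need an ultra-low attachment surface. Compare the label with your previous order and reorder that product. Plates labelled only "untreated" or "suspension" can still let spheres stick.

The cultures can usually be rescued, especially if they have been attached for only a few days. Collect any floating spheres, rinse the sheets with PBS, and lift them with Accutase or TrypLE for 5 to 10 minutes at 37°C. Pipette gently, dilute, spin at about 300 g for 5 minutes, and pass the resuspended cells through a 40 µm strainer. Reseed in fresh sphere medium in ultra-low attachment plates at 10,000 to 20,000 viable cells/mL. Avoid quenching with serum, since carryover encourages attachment. Spheres should reform in five to seven days.

While you wait for plates, you can coat the ones you have with poly-HEMA. Dissolve it at 12 to 20 mg/mL in 95% ethanol, which usually takes overnight mixing at 37°C. Add about 1 mL per well of a six-well plate, dry completely in the hood, and rinse with PBS. A second coat helps cover bare patches.

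To confirm the cause, split one suspension between a TC-treated well and a low-attachment well and look the next morning. If cells spread in both, check for a patchy or scratched coating, then for serum getting into the medium.

Attachment can promote differentiation and change the mix of cells, so give rescued cultures two sphere passages, then compare sphere-forming efficiency and your usual markers, such as CD44/CD24 or ALDH, with earlier values. Exclude sphere counts from the affected plates. If a line doesn't return to baseline, or has spent several passages attached, thaw an earlier vial, which I'd also do for any transplantation experiment. For irreplaceable primary material, freeze some of the attached cells before attempting the rescue.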